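A Cas9 nicking enzyme with no reverse transcriptase cannot write a prime edit. Even so, guiding it to a reporter gene can reduce the reporter's protein, by an unknown route. Judged against a guide that targets nothing, this loss is mistaken for editing.

Similarly, an enzyme overexpressed in fruit fly clock cells may change the balance of day and night activity, but so may luciferase, possibly because extra protein strains the cells. Parental flies cannot reveal this. Both baselines leave out the general imposition along with the specific function.

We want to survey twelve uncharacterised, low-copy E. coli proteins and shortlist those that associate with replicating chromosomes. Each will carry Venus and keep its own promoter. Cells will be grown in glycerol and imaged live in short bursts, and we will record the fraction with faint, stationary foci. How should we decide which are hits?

Every candidate brings a tag as well as its own properties. Untagged cells would be our equivalent of the parental flies, and could fill the shortlist with false hits. Venus alone can give stationary foci at fork-like positions in roughly 30% of cells, with untagged cells under 1%. Findings elsewhere are mixed, and background may differ between promoters, so one shared control won't do.

1. For each promoter, build a Venus-only strain with the same translation signals. Compare brightness and growth, and measure its background.
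2. Shortlist only fusions that exceed their own control across independent experiments. Distrust gaps of a few points.
3. Require the excess to fall in washed, non-growing stationary-phase cells before calling it replication-associated.
4. Calibrate with DnaX, HolD and single-copy HolA, and report negatives as undetected at that limit.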